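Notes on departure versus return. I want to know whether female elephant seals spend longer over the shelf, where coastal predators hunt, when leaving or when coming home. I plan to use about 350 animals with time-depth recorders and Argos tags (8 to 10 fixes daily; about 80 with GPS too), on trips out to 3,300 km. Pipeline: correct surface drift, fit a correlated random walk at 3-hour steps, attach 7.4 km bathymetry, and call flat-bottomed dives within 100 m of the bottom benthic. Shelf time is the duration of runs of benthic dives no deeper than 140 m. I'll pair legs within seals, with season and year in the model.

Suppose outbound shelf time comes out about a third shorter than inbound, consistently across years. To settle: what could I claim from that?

I could claim that females spend about a third less time diving along the shelf when leaving than when returning. Could Argos error produce that? Positions several kilometres off will misclassify some dives near the shelf break. However, dive shape, timing and the 140 m cutoff come from the recorder, and the 100 m tolerance is generous over such shallow ground. To create the gap, errors would have to remove much more outbound time year after year, yet each seal's two legs share the same tag, grid and processing. They should mainly add scatter. The difference stands and implies briefer exposure to coastal predators on departure, though it doesn't establish predator avoidance as the cause.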